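A fly physiologist would naturally assume that if cholesterol gets a hormone-deficient larva through a moult, cholesterol was what it lacked. Yet a broadly weakened hormone pathway can manage one moult on extra cholesterol, probably through residual enzyme activity, and then stall.

A virologist might likewise take normal binding on ice to mean that an inhibitor leaves attachment intact. Yet fewer cytomegalovirus particles may be retained at body temperature, possibly because the cold test reports only loose tethering. In both cases, passing an easy stage conceals failure at a harder one.

Exercise.

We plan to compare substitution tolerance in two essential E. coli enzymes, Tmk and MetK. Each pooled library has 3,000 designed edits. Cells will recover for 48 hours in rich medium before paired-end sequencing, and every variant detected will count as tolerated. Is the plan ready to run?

Solution. Detection after recovery corresponds to the first moult or the cold binding, while continued growth is the harder stage. Defective variants can still be detectable at 48 hours, probably because enzyme capacity is in surplus. They disappear at different rates for different genes, so the plan inflates tolerance unevenly and could create a false difference between the enzymes.

Add a growth phase before running it. After overnight expansion, passage each library in triplicate for about 15 generations, transferring roughly 1,000 edited cells per variant. Sequence at 0, 5, 10 and 15. Score both genes at the same generation, once dropout has levelled off in both, and keep passaging if it hasn't.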